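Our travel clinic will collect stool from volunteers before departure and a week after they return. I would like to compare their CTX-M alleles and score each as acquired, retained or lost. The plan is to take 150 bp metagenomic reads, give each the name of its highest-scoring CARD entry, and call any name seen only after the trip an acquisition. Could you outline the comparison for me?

A new name need not be a new allele. With CARD v3.1.4, reads that assemble as OXA-4 are spread over several labels, prominently its shortened copies OXA-33 and OXA-140. If anything comparable occurs in CTX-M, one retained gene could look like several acquisitions.

First align your CTX-M hits with the rest of the family, noting identity and length, and link any truncated entry to the complete alleles that contain it. Then assemble each visit separately and compare whole genes with the references, including their coverage and the runners-up.

A link in the alignment may not be enough to name an allele. Simulate 150 bp reads from the suspected allele and, separately, each near neighbour, and run your pipeline on them. Only if the truncated labels arise from that allele alone should you try folding them into it as a candidate. Count each read once and document the labels.

Score allele changes where complete genes or reads over the discriminating sites support them, with adequate depth at both visits. Compare all remaining travelers at the CTX-M family level.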